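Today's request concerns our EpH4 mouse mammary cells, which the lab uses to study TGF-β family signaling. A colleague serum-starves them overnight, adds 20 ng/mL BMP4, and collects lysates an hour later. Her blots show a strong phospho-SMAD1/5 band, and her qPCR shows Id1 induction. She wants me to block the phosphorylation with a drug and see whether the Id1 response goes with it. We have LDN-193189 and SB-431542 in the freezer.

The usual approach is 1 µM LDN-193189 alone, and its flaw is that it leaves some SMAD1/5 phosphorylation when TGF-β is the stimulus. There, active TGFBR1 may phosphorylate SMAD1/5 held by inhibited ACVR1, and it takes an added 0.125–0.25 µM SB-431542 to clear the band. But these cells are getting BMP4. It signals through BMP type I receptors, which LDN-193189 inhibits directly, and it does not rely on TGFBR1. The single drug is the right choice, so I'll proceed normally.

First, I'll plate matched wells and starve them as she does. A short time course will confirm that one hour catches a strong signal in my hands.

Second, I'll set up four conditions: vehicle, LDN-193189 alone, BMP4 with vehicle, and BMP4 with LDN-193189. The inhibitor goes in at 1 µM about 30 minutes before the 20 ng/mL BMP4 and stays in. Every well gets the same amount of DMSO. The drug-only well will reveal any effect on basal signaling.

Third, I'll lyse on ice with protease and phosphatase inhibitors, and collect RNA from parallel wells at her usual time.

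Fourth, I'll blot for phospho-SMAD1/5, total SMAD1, and a loading control, keeping exposures below saturation. With normalized intensities, the fraction remaining is (BMP4 with drug − unstimulated) / (BMP4 with vehicle − unstimulated). I expect a value around zero. If a clear induced band survives, I'll check my dilution and try a fresh aliquot.

Fifth, I'll measure Id1 against a stable reference gene and repeat the experiment on independent cultures.

If the band and the Id1 induction both disappear, I can tell her that the response depends on BMP type I receptor activity, consistent with signaling through SMAD1/5. The SB-431542 can stay in the freezer.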